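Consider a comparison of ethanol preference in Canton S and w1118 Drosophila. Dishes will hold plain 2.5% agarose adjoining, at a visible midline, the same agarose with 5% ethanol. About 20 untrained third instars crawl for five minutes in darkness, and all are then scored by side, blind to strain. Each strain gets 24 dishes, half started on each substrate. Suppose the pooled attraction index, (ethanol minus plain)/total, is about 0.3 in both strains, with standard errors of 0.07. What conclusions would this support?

I first wonder about the join, since a ridge or gap could stop larvae regardless of ethanol. If it did, those started on ethanol would give a positive index and those started on plain agarose a negative one. With half the dishes started on each, these cancel, so an ordinary barrier pulls the pooled index towards zero. To produce 0.3, meaning 65% of larvae on ethanol, the seam would have to favour one direction consistently across dishes. A systematic step from pouring might do a little of that, but third instars readily cross small irregularities, and both halves are the same firm agarose. I find it an unlikely explanation, and looking at the two starting groups separately would show how freely larvae crossed.

Next I consider ethanol spreading. Over five minutes, diffusion through the gel covers roughly a millimetre, so freshly prepared halves stay distinct. Vapour travels further, but that would mainly soften the contrast and weaken the measured preference. Darkness removes the visible midline as a cue, along with any visual difference between the strains.

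Then I ask how much the matching values tell me. Each index is about four standard errors above zero, with a rough 95% interval of 0.16 to 0.44. The difference between strains has a standard error of about 0.10, giving an interval of roughly minus 0.2 to plus 0.2. That argues against w1118 lacking the preference, while leaving room for a moderate difference in strength.

I would conclude that untrained third instars of both strains moderately prefer 5% ethanol agarose to plain agarose, by about 65 to 35 after five minutes, with no detectable strain difference. The result would not establish that the strains are exactly equivalent, or whether smell, taste or slower crawling on ethanol produces the preference.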